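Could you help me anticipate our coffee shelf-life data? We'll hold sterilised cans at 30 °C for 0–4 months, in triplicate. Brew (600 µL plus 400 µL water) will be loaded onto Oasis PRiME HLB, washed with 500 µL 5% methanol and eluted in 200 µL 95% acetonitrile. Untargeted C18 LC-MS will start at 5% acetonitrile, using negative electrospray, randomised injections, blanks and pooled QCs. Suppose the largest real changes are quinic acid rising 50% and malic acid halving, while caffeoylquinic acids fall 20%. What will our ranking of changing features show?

Oasis PRiME HLB is a reversed-phase sorbent. Although it wets well and holds moderately polar compounds, retention still depends largely on hydrophobic and aromatic interactions. Caffeoylquinic acids have an aromatic caffeoyl group that provides this. Quinic and malic acids are small, extremely water-soluble and mostly ionised at coffee's pH of roughly 5. Most of each will pass through during loading, and the 5% methanol wash will remove much of the remainder. You analyse only what is eluted afterwards.

Could the surviving traces still reveal the changes? A constant low recovery would preserve fold changes in principle, and both acids ionise well in negative mode. Here, though, the residue will depend on variable liquid holdup and washing. It will then emerge near the C18 void volume, where co-eluting material suppresses ionisation, and injecting a high-acetonitrile eluate can further distort early peaks. Any signals are likely to be weak and erratic, and may fail your blank or QC filters. Pooled QCs made from these extracts cannot alert you to compounds already discarded.

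Your ranking will therefore probably be led by the caffeoylquinic acids, down about 20% if replicate precision is adequate, along with other retained compounds that change. Quinic and malic acids will be absent or rank unreliably, despite having the largest real changes. You may even see a feature at m/z 191 falling. If it co-elutes with a caffeoylquinic acid, it is that compound's in-source quinate fragment and says nothing about free quinic acid.

To capture the missing changes, also analyse diluted, filtered brew without this clean-up, using HILIC, ion chromatography or an organic-acid column. Include quinic and malic acid standards, and check spike recovery before committing the stored samples.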